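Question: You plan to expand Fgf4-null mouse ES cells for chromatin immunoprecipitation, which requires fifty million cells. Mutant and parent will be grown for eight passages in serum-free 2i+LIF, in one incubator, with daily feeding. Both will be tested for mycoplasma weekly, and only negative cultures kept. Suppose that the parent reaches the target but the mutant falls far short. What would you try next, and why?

Model answer: Mycoplasma is the usual suspect in a sluggish culture, but weekly screening makes it unlikely.

The untested assumption is that a medium sufficient for a parent will sustain its mutant indefinitely. Defined media offer little to compensate for something cells no longer make, and a dependence missed over days can dominate the yield over weeks. Here the missing product is FGF4. Discarding the clone as defective could waste a sound line, and its replacement might do no better.

Fgf4-null cells can show severely reduced proliferation in long-term serum-free 2i+LIF, despite MEK inhibition. The reason is unknown, so recombinant FGF4 cannot be assumed to rescue growth.

I would restart from an early vial on fibronectin in 2i+LIF with 10% fetal bovine serum, keeping a serum-free sister culture to test the explanation. With a measured expansion of F per passage and k passages remaining, I would seed at least fifty million divided by F^k. Serum would be removed at least one day before cross-linking.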